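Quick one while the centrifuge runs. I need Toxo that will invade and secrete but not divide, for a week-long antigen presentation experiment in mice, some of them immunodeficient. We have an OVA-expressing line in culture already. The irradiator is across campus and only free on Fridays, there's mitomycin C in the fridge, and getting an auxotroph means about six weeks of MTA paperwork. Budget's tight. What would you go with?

I'd irradiate your OVA line on a Friday and inject that day. It's cheap and well established, and the parasites still invade and secrete.

1. Harvest freshly egressed tachyzoites, pass them through a 3 µm filter and carry them over on ice in sealed secondary containment.
2. Give 150 to 200 Gy. I'd use 200 with immunodeficient mice, where a few replicating survivors can be fatal.
3. Inject within a couple of hours, typically 100,000 to a million per mouse i.p.
4. Use the first Friday as a pilot. Put at least one full mouse dose on fibroblasts beside an untreated control, check invasion at 24 hours, and watch for plaques for two weeks. An abortive division or so is normal.

Antigen production will fade over the week, so transfer any OT-I cells the day before injection. Also check that your line secretes its OVA, since cytosolic OVA is poorly presented.

Mitomycin C is the fallback if Fridays are unworkable or you need a midweek dose. It needs titrating for both invasion and complete arrest, plus at least three washes, because carryover can inhibit host cell proliferation.

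The auxotroph is better if this becomes routine, so start the MTA anyway. Ask for one that already expresses OVA, or you'll have to engineer it yourself. I'd choose cps1-1 and pilot it in your mice, since the ompdc/up knockout needs much less uracil and, at high doses, can multiply slowly and kill mice lacking T cells.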